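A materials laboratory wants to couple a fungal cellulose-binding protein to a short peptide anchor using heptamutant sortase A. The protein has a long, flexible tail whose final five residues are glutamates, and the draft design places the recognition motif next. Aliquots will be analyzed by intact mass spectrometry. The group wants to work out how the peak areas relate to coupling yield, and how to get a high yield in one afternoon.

Each protein molecule ends up as substrate, ligated product or hydrolyzed protein. Call their deconvoluted areas S, P and H, with solvent adducts included. If they ionize similarly, area tracks amount, so conversion = P / (S + P + H).

Signal moves from S to P only after sortase engages the motif. Engagement depends on access and also on neighboring residues. A flexible tail supplies access, but an acidic run just upstream can still slow the reaction, so S may persist all afternoon.

It follows that the glutamates should be moved away from the motif. Add one glycine between them, besides the usual glycine after the motif, and expect high conversion in roughly four hours at room temperature. A ten-residue glycine-serine linker cuts that to roughly half an hour if extra sequence is acceptable.

Both estimates presume a 200-fold excess of triglycine, and neither their generality nor the role of charge is established. Therefore, measure conversion every half hour for four hours with the real anchor at its planned concentration. Stop when it flattens, and check cellulose binding against native protein.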